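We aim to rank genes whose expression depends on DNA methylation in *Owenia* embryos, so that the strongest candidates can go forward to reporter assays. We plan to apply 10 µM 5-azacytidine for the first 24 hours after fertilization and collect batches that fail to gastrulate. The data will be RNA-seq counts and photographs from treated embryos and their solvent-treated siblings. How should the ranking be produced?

The exposure must be revised before any genes are ranked. It kills *Owenia* embryos or stops gastrulation with no detectable fall in methylation, so the list would describe injured embryos that remain methylated.

1. We will compare several compounds and doses at this stage against matched solvent controls. These will include zebularine, the best of the usual cytidine analogs here despite removing only a few percent, and GSK-3484862, which works in *Nematostella* but is unproven in annelids.
2. We will score cleavage, gastrulation, survival and organ formation, counting patterned larvae separately from disorganized embryos.
3. Replicate batches from both the pilot and the final experiment will undergo shallow enzymatic methyl sequencing with unmethylated and methylated spike-ins. We will report absolute and relative loss.
4. Before calling a gene methylation-dependent, we will check that it was methylated in controls and seek independent support, such as genetic disruption.

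Without loss, we will change compound, dose or timing. With loss and defects, we will treat toxicity as a confound and seek a second method. With loss in healthy embryos, we will commission RNA-seq, sized for that loss.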